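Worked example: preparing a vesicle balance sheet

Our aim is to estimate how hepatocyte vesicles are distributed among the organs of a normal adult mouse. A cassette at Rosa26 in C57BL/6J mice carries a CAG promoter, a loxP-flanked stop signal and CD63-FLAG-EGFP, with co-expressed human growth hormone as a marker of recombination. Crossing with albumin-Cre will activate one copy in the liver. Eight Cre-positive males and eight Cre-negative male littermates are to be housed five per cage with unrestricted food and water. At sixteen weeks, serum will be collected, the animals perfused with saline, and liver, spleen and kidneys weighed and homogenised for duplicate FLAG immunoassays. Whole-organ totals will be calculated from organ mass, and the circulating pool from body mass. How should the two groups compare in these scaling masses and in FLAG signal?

I'd like to assume that the littermates differ only in their label, so I need to check what Cre switches on. A Rosa26 insertion is generally well tolerated, and tagged CD63 is unlikely to change body size much. Human growth hormone is another matter. It is secreted and activates both growth hormone and prolactin receptors in mice. Here a strong promoter drives it continuously throughout the liver from around birth, beyond pituitary feedback. Mere nanograms per millilitre are active, and even one copy should comfortably exceed that.

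I'd therefore expect raised IGF-1 and substantial overgrowth by sixteen weeks. As a rough estimate, Cre-positive males could be 30–100% heavier, with disproportionately large livers and enlarged spleens and kidneys. Using each animal's own masses handles the arithmetic, but cannot undo changes in hepatocyte secretion, kidney filtration or clearance. The Cre-negative mice have no hormone excess, so they cannot correct for those either.

FLAG should be at background in Cre-negative mice. In Cre-positive mice it should be very high in liver, mostly as reporter still inside the producing cells, and much lower in serum, spleen and kidney.

So the groups will differ in scaling masses as well as FLAG, and the balance sheet would describe mice with chronic growth hormone excess. To represent a normal adult, I'd remove the hormone and use EGFP to mark recombination. If the animals already exist, I'd confirm the problem with body weights, serum human growth hormone and IGF-1 before proceeding.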